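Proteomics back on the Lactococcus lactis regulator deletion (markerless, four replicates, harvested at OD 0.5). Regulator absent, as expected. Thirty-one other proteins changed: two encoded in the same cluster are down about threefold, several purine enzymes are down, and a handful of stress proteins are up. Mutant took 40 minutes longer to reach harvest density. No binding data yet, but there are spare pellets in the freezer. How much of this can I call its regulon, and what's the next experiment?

None of it is a demonstrated regulon yet, so call these proteins "altered in the deletion mutant". The two in the same cluster are your best candidates for direct targets, although the deletion could have disturbed their promoter or shared transcript. Lower purine enzymes and higher stress proteins commonly accompany slower growth, so treat those as probably indirect.

The next experiment is complementation. Compare parent and mutant carrying empty vector with the mutant expressing the regulator from its own promoter, measuring growth curves and transcripts. If the cluster genes recover, they depend on the protein. If they stay low despite regulator expression, suspect the deletion itself.

While you build that, use the spare pellets for RT-qPCR on both cluster genes, one purine gene and one stress gene, with two stable references. Check RNA integrity first. This tells you whether the changes occur at the RNA level, though not whether they are direct.

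For direct regulation, run gel shifts with purified regulator and the cluster promoter, including unlabelled competitor and an unrelated fragment. A negative result may mean a missing ligand or phosphorylation. To find targets across the genome, use ChIP-seq on freshly crosslinked cultures, ideally alongside RNA-seq about ten minutes after inducing the regulator, before growth effects develop. Genes that are both bound and responsive make a defensible regulon.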